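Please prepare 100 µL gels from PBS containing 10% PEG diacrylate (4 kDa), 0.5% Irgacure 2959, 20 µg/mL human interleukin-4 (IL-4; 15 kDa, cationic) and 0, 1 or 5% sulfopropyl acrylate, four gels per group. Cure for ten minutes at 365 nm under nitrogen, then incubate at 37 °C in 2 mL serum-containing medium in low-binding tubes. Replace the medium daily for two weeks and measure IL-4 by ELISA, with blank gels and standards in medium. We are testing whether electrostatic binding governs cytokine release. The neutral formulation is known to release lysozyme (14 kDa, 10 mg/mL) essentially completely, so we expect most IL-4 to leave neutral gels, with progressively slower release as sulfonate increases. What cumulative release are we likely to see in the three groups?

Each gel starts with 2 µg of IL-4. Releasing even 1% into 2 mL gives 10 ng/mL, so I have ample ELISA sensitivity. Serum and low-binding tubes should limit adsorption, and daily collection limits decay in the medium. Lysozyme is about the same size and escapes, so the mesh should let free IL-4 through.

But is the IL-4 still free and intact after curing? It sits at about 1.3 µM among 22 mM initiator and 50 mM acrylate groups, irradiated for ten minutes under nitrogen. Depending on the lamp, I estimate cumulative radical production from hundreds of micromolar to millimolar. Radicals can damage the protein or graft it to the network. Tethered IL-4 stays put, and damaged IL-4 may escape unrecognised by the ELISA.

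Does lysozyme rule this out? At 10 mg/mL it is about 700 µM, over 500 times more concentrated. Side reactions consuming 10 µM protein would cost under 2% of the lysozyme, yet exceed my whole IL-4 load several times over. Losses needn't be a fixed amount, but I can't transfer that recovery to a trace protein with no carrier. The serum arrives too late to protect it.

Sulfopropyl acrylate also adds roughly 40 or 200 mM reactive groups, changing the curing chemistry along with the charge. Lower release with more sulfonate could therefore mean either binding or greater chemical loss.

I expect a small early release and then a low plateau in all three groups, including the neutral one. Most of the load will probably never be detected, and recovery could be just a few percent, though I can't fix that number.

I'll hold the two-week comparison and first measure neutral-gel release with and without 10 mg/mL lysozyme as a sacrificial carrier during curing, moving to the sulfonate series only once most of the IL-4 is recoverable.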